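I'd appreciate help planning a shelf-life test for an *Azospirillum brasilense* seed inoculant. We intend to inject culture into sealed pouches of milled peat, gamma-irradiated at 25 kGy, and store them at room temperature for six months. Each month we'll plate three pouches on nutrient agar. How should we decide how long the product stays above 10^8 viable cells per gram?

First establish that the colonies are *Azospirillum*. Live bacteria can remain in heavily irradiated agricultural soil, which is reason to check your peat as well. Other organisms growing on nutrient agar could make a failing pouch appear to pass.

Inject pouches from the same lot with sterile medium to match the product's moisture, and store them beside it. Plate them on nutrient agar at the beginning, at three months and at six months. Include the lowest dilutions, and wait at least a week before calling any plate empty.

If they produce colonies, try autoclaving the peat in heat-safe final containers within a few days before inoculation, then test that peat with fresh controls. If the product must be tested exactly as sold, use a selective medium that recovers your strain and gives no colonies from control peat.

If the uninoculated pouches yield nothing throughout, keep the nutrient agar counts and record the detection limit. Take the shelf life as the last sampling time through which counts attributable to your strain stay above specification.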